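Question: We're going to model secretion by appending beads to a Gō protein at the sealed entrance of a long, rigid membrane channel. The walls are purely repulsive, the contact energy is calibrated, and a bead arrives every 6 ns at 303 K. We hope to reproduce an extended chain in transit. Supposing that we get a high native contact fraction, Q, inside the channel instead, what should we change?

Best answer: Most people would blame adsorption, but repulsive walls offer nothing to stick to. Notice instead that entry runs on a clock while exit depends on diffusion. Any conduit operated that way can overfill, forcing its contents together.

Your beads could therefore be making contacts because they're jammed, and you might weaken a correctly calibrated energy to cure what looks like premature folding.

Ribosome tunnel simulations can show inflated Q when growth is too rapid, probably from such jamming. Your channel may do likewise, so check that the interval leaves time for passage as well as folding, even if folding belongs outside.

Keep the energy, and run 30 to 50 trajectories each at 6 and 60 ns. At equal chain length, jamming should give higher mean Q and more beads in the channel at 6 ns. If so, keep slowing until the Q profile agrees with one from a tenfold longer interval.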